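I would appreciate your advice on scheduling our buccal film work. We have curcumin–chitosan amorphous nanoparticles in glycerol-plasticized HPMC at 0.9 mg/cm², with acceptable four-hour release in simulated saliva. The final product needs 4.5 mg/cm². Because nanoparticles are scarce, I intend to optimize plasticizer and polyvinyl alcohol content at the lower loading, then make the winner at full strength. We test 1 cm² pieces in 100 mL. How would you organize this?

Spend your nanoparticles on full-strength films first. At that loading, HPMC may release less curcumin in absolute terms than your current film, probably because dissolved drug accumulates and precipitates within the slowly disintegrating gel. A low-loading winner tells you little about this.

1. Cast small films at 4.5 mg/cm² in HPMC, hydroxypropyl starch and pregelatinized starch. Keep your present film as the control.

2. Prepare for weak HPMC signals. If the assayed payload is 4 mg and 2% comes out, your 100 mL will contain just 0.8 µg/mL. Calibrate below that and dilute sparingly.

3. Record disintegration times and release curves, in both percent and mg/cm². Verify that the medium can dissolve the whole dose, and adjust it if necessary.

4. If HPMC collapses, continue with the faster-disintegrating starch that releases best. This choice matters far more than plasticizer or polyvinyl alcohol content.

5. Check that film's content uniformity and its crystallinity after storage.

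The loading at which trouble begins is not known, so use any spare particles for an intermediate strength.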